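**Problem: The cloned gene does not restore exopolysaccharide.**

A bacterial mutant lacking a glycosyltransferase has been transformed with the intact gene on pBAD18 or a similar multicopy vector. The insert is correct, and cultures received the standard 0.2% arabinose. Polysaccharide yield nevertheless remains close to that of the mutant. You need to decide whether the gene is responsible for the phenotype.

**Possible cause:** Excess enzyme can reproduce the mutant defect, so induction may hide a rescue that promoter leakage alone would deliver. Evidence for this is limited, and other genes require induction, so check both possibilities.

**Action:** Start mutant and wild type, each with empty vector or construct, without arabinose. Subculture into glucose-free medium at zero and 0.2% arabinose, preferably with doses between. Monitor growth and measure polysaccharide per unit cell density at a matched phase. For each dose, percent rescue is 100 × (C − M)/(W − M), with C the construct-bearing mutant, M the vector-only mutant and W the vector-only wild type.

**Interpretation:**

- **Look at zero arabinose first.** Repeatable rescue there establishes complementation.
- **Check the induced wild type carrying the construct.** Poorer yield or growth than its vector control makes a negative result at that dose meaningless.
- If that strain is unaffected and rescue is partial, increase arabinose only as far as needed.
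- If no dose succeeds, try single-copy expression from the native promoter before excluding the gene.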